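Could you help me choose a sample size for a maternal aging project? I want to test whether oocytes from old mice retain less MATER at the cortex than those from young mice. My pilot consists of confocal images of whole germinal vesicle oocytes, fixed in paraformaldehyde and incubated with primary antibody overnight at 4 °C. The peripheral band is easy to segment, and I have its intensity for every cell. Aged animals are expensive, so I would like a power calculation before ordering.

MATER can form a false cortical band when paraformaldehyde-fixed oocytes sit overnight, whether in primary antibody or in buffer beforehand. Your pilot may therefore describe a processing artifact, and a power calculation would inherit it.

Repeat the pilot with young mice first. Fix fresh cells for 30 minutes in 4% paraformaldehyde, wash, and permeabilize for 30 minutes in 0.5% Triton X-100. After three five-minute washes in PBS with 1% BSA and 0.5% normal serum, immediately give one hour of primary at room temperature. Wash, give an hour of secondary, wash, and mount.

Since the evidence is limited and laboratories disagree, also hold some sibling cells overnight before staining. Calculate mean cortical over mean interior intensity in unsaturated equatorial planes, excluding nuclei. Expect about one with prompt staining, and treat a rise with waiting as artifact.

If the band disappears, reconsider whether cortical retention is the right outcome. If it stays, verify it in sections. Then estimate variation between mice from the promptly stained cells and calculate your animal numbers.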